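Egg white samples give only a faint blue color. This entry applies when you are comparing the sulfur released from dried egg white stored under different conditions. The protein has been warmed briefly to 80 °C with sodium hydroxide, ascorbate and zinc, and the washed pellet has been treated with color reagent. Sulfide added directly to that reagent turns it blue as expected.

Remove the ascorbate from the heating mixture. Although it looks like a helpful reductant, none is required, and in hot sodium hydroxide it can greatly depress sulfide recovery. Loading more protein leaves that problem in place and risks overloading the assay. Instead, combine about 0.5 mg of protein with trisodium phosphate (0.2 M final, less variable than hydroxide), SDS (0.12 M) and zinc acetate (about 40 mM), then shake for 45 minutes at 95 °C. The suppression is known from albumin, so confirm it in egg white using paired tubes with and without ascorbate.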